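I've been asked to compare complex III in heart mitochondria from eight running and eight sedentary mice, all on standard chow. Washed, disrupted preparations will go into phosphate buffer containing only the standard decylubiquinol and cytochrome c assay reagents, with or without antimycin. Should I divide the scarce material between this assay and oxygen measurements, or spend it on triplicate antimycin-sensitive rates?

The answer will be one rate minus another, so I'm trusting the blocked cuvette to represent the background in the working one. An added substance that trades electrons with the substrates can spoil that. Resveratrol probably does so when it lifts the antimycin-insensitive rate without changing the total, making the enzyme look inhibited. In such an experiment, I'd want the oxygen data.

But that problem needs a redox-active test compound in the cuvette. My treatment is exercise, and both groups' washed mitochondria meet identical reagents with nothing extra added.

I'll take the second option: triplicate initial rates, each preparation's own antimycin blank subtracted, normalised to protein and compared with the mouse as the unit.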